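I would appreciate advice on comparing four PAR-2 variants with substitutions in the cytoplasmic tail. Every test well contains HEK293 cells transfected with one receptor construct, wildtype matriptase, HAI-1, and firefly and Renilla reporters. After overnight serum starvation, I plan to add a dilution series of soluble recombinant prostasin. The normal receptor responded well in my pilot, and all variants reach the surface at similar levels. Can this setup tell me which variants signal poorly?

A hasty ranking from a single high dose could make a less sensitive receptor look normal, so keep your dilution series. The stimulus itself is suitable. Soluble prostasin misleads when matriptase cannot undergo activation cleavage, as with R614Q, which needs coexpressed anchored prostasin to reveal its signaling. Your matriptase is wildtype throughout, so go ahead and benefit from the control over dose and timing.

1. Put the normal receptor on every plate, and hold matriptase and HAI-1 plasmid amounts constant.
2. Treat replicate wells with vehicle or each prostasin concentration, using one protein lot and the exposure time from your pilot.
3. Include wells without matriptase to confirm that the response depends on it, and wells without receptor plasmid to measure the endogenous contribution.
4. Calculate firefly/Renilla, then divide by the vehicle ratio for the same receptor. Inspect the baselines too, since a raised baseline shrinks fold induction.
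5. Compare the curves across independent transfections.

With surface levels matched, a reproducibly lower or right-shifted curve indicates impaired signaling to this reporter.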